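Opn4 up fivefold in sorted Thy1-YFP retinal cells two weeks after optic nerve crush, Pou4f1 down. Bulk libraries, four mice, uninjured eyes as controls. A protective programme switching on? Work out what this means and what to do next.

This most likely reflects which cells survived. By two weeks, crush has killed roughly 80% of retinal ganglion cells, while melanopsin-expressing types, including M1 cells and sustained ON alpha cells, survive unusually well. That enrichment alone could approach fivefold. These types also express little or no Pou4f1, and injury lowers it in the others, so neither change requires a protective programme.

Check your libraries for other markers of resilient types, such as Eomes and Spp1, and compare sorted cell yields per retina. If those markers rise with Opn4 as yield falls, selection is the likely explanation. Injury also reduces Thy1 expression, so look at whether the YFP population has shifted relative to your gate.

Next, count cells in crushed and control flat mounts stained for RBPMS, melanopsin and YFP, and measure Opn4 per cell by RNAscope. Similar or fewer melanopsin cells per retina, making up a larger share of survivors, means selection. More transcript per cell within the same type supports induction.

To look for a protective response, sample at two to three days, before much death, or first explore the published single-cell crush time course from Tran and colleagues (2019). Any candidate then needs knockdown or overexpression with survival counts before you call it protective.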